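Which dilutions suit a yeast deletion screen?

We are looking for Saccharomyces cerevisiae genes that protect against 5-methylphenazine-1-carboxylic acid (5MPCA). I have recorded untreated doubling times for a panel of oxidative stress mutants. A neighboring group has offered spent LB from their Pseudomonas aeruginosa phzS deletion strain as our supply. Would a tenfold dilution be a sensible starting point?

Accepted answer: No dilution will help if the compound is missing, and overnight phzS mutant cultures can be nearly devoid of it. Your hits might then concern entirely different metabolites. This varies among laboratories, so mix clarified medium 1:1 with methanol and look for m/z 239.0815 by positive-mode LC-MS, whichever source you choose.

I would make the supply in E. coli K-12. Give it a plasmid constitutively expressing phzA-G, phzM and a mostly intact phzS with a frameshift at nucleotide 998. Culture it overnight in LB, shaking at 30 °C, with a selective antibiotic your yeast tolerates. Dropping selection costs yield. Pellet the cells and sterilize the liquid through a 0.22 µm filter.

Against bacteria, freshly added 5 mM dithiothreitol increases potency, and you should expect to need half-strength or stronger filtrate. Neither point is established for yeast. Pilot an aerated twofold series from undiluted, varying dithiothreitol and including it alone. Treat empty-vector, phzA-G-only and intact-pathway filtrates identically. Report hits as responses to a mixture, because 5MPCA spontaneously forms red derivatives.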